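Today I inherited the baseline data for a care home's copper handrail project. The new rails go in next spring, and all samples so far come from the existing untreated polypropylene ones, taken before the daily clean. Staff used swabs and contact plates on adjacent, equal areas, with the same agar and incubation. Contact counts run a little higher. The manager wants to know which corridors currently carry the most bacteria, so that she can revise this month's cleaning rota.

My first thought is whether these cells have been exposed to copper. When they have, contact plates can show 100–1,000 times more colonies than swabs, apparently because damaged cells recover on gel and die during swabbing and vortexing. A recovery figure from an inert material would then be badly misleading. But these samples all came from plain polypropylene, and the copper has not been installed. I can read the small difference as ordinary collection loss.

I will put the counts on a per-area basis, allowing for how much swab liquid was plated, and treat any blanks as below detection. Next I will calculate the mean log10 count and its confidence interval for each corridor. The contact plates will provide the ranking, and the swabs will serve as a check on it. Corridors that cannot be clearly distinguished can share a priority.

For the record, I will note the usual offset, mean log10(contact) − mean log10(swab), labelled as applying to polypropylene. Nothing here calls for extra sampling, so the manager can have her ranking today.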